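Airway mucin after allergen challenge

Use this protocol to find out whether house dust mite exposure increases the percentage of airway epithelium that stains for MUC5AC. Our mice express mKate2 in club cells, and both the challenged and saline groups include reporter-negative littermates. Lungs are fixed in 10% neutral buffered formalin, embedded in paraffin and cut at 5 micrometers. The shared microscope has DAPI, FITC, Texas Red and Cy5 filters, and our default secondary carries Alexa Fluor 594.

mKate2 can still fluoresce in formalin-fixed paraffin sections after dewaxing, with no retrieval or antibody. Its excitation and emission peaks, near 588 and 633 nm, lie close to those of Alexa Fluor 594, at 590 and 617 nm, and Texas Red filters collect both. Leaving autofluorescence aside:

Measured area = stained area + reporter area above threshold − their overlap.

Club cells are plentiful, so our default secondary could overstate mucin severalfold.

1. Before choosing a secondary, dewax and rehydrate a reporter-positive section, mount it with DAPI alone, and image every intended channel. This shows what the tissue contributes by itself.
2. Image an identically processed reporter-negative lung from the same treatment group, keeping exposure and display settings fixed. Inflammation can alter autofluorescence. Filled cell bodies lining only the reporter-positive airways indicate mKate2, so do not dismiss them as background.
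3. Detect MUC5AC with Alexa Fluor 647, excited near 640 nm, to separate it from the reporter. Inspect the reporter-only slide for bleed-through. Alexa Fluor 488 is an alternative if green autofluorescence is manageable.
4. Fix the threshold using these controls. Reporter-only tissue must yield almost no area in the measurement channel. Check antibody specificity in reporter-negative lung, where mKate2 cannot mimic staining.
5. Recut any samples already stained with Alexa Fluor 594. A stricter threshold cannot distinguish signals of similar brightness, and masking club cells may discard real mucin.
6. Divide positive area by epithelial area and compare groups using one value per mouse, since fields from one lung are not independent.
7. To relate expressing cells to mucus, compare the DAPI-only section with an adjacent periodic acid-Schiff section.

Survival in airway is a qualitative observation, and dye interference is inferred from spectra. Weak expression, long fixation or heat retrieval may dim the reporter, but regard its channel as taken until your controls show otherwise.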